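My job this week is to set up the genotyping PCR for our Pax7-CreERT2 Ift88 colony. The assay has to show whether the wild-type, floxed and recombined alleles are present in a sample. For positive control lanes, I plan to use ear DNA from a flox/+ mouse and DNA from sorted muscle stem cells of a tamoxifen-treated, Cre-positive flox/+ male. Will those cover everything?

Does it matter that my controls are heterozygous? It would if I were comparing ciliation or post-injury force, because young males with one Ift88 copy deleted in their muscle stem cells are intermediate and make knockouts look milder.

But these samples only supply DNA templates, and having fewer cilia cannot change a band's size. The ear DNA provides the wild-type and floxed alleles, while the sorted cells provide the recombined one. That covers all three. I'll add a no-template lane and run the PCR with these controls as planned.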